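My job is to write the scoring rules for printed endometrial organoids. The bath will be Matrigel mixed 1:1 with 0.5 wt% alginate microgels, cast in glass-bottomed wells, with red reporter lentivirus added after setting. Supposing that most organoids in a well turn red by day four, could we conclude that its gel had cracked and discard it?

That rule treats entry as proof of damage, which assumes that an intact mixture is as tight as its components. Blending can open routes that neither component offers alone, so passage needn't mean a defect. I could end up discarding our best wells as broken.

Breast cancer organoids in this composite become nearly 90% positive after gelation, although almost none do in pure Matrigel. The vector probably reaches them more easily, for reasons not yet established, and textbook pore sizes for alginate give no warning of it. Endometrial organoids may behave similarly, but I need to check.

I'll pilot shallow prints beside pure Matrigel, suspension-transduced and vector-free controls, inspect the gels by brightfield, and map labeling by depth. Widespread red in visibly intact gels would support ordinary delivery. I'll reject wells for visible tears or detachment, and never for high labeling alone.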